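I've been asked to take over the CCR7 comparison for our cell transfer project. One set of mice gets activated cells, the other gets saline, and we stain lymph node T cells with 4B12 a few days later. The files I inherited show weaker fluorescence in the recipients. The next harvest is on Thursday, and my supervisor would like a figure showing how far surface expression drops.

Fluorescence comes from receptors the antibody can reach. If transfer raises CCL19, bound chemokine could hide CCR7 from 4B12, and I'd mistake that for loss.

So I'll halve every mouse's chilled sample, mock-wash one half, and briefly strip the other in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Then I'll neutralize immediately, wash twice and stain both alike. If recipients brighten to match undamaged, washed controls, masking is likely.

Findings elsewhere are inconsistent, so beforehand I'll check that cold CCL19 loading dims our stain and that 15–60 seconds of acid safely restores it.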